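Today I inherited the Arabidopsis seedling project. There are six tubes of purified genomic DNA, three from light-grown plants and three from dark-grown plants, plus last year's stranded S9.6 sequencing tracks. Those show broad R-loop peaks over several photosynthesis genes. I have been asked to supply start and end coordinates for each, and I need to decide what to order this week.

These tracks come from restriction fragments captured whole by the antibody, so their edges mostly mark restriction sites. I need cuts at the junctions themselves. I'll give the DNA 5 U of mung bean nuclease in 100 µl overnight at 37 °C, which removes the displaced strand and cleaves junctions while largely sparing hybrids. I won't substitute S1, since that risks misplaced edges and poorer stranded maps. After cleanup, sonication, S9.6 capture and single-stranded library sequencing, I'll take coordinates from read-start pileups, treating them as population averages.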